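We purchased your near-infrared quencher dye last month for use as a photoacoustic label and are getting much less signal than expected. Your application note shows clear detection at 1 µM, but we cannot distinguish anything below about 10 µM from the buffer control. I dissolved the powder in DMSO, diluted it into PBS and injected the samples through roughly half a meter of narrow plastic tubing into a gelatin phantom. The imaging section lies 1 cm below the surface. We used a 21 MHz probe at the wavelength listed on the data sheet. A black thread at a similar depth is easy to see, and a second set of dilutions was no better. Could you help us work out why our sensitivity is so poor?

The likeliest cause is that dye is being lost before it reaches the imaging section. Many near-infrared quenchers are hydrophobic, and half a meter of narrow tubing offers enough surface to strip much of a dilute sample. Fresh dilutions would suffer the same loss. The next candidate is aggregation in PBS, which can precipitate the dye or shift its absorption away from the listed wavelength.

You can separate these with three absorbance spectra: about 5 µM dye in DMSO, the same concentration in PBS, and that PBS sample after passing through fresh tubing. A drop after the tubing indicates adsorption. A weakened, broadened or blue-shifted band before the tubing indicates aggregation. If even the DMSO reading is below that predicted by the extinction coefficient, check that the stock has fully dissolved.

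For adsorption, shorten the tubing to a few centimeters, use low-binding tubes and flush several volumes of sample through before imaging. For either problem, try PBS containing 0.05 to 0.1% Tween 20, adding the DMSO stock with rapid mixing just before use. Use the same mixture for the blank, measure from low to high concentration, and image at the peak you actually observe.

If all three spectra look right, the limit is probably your imaging geometry. A thread absorbs far more strongly than micromolar dye, so seeing it says little about sensitivity. A 21 MHz probe mainly detects the edges of a filled tube, where wall signal can mask weak dye, and depth costs further signal, especially if the gelatin contains scatterer. Try a short, clear, thin-walled tube in water at the probe's optimal distance, increase averaging, and sweep the wavelength so you can subtract the blank spectrum.

If 1 µM is still undetectable, please send us the spectra, lot number, tubing material and pulse energy so we can compare your conditions with the application note and investigate the lot.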